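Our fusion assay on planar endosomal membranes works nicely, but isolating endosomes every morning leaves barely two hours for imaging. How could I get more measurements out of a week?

I'd make one large endosome prep each week and keep it at 4 °C, where it should stay usable for up to two weeks. Don't freeze it, because thawed endosomes can form uneven membranes that dock particles normally but no longer support fusion.

Scale up about fivefold, keep everything cold with protease inhibitors, and collect the fraction in buffer containing about 250 mM sucrose. Divide it into enough for one session per tube, typically 20 to 50 µL, and label the tubes "do not freeze". If you normally sonicate or extrude with synthetic liposomes, do that on the day, which also helps disperse aggregates.

Storage life may differ with your cells and particles, so validate this once by comparing a prep fresh and after refrigeration, using the same particle batch and about three bilayers each. Look at membrane smoothness and mobility, docking density, fusion efficiency (fused divided by docked) and waiting times. Expect a modest decline in fusion with age, so include a reference condition each day and compare treatments only with that day's control from the same prep. Replace the prep if control fusion falls by much more than a quarter, even if docking looks fine.

A good week would then be isolation on Monday and imaging from Tuesday to Friday, making bilayers as needed. Allowing an hour or two for bilayer formation, you should get five or six hours of imaging daily. Six-channel slides help further, because each triggered fusion run generally uses up a channel. Stagger the bilayers so that the next is ready as you finish recording, and prepare buffers the day before, leaving plasma cleaning until just before use.

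If you ever need to freeze, first test a small portion against unfrozen material from the same prep for both appearance and fusion. If only fresh endosomes work, alternate isolation mornings with a colleague and share each prep across a longer afternoon and evening session. Synthetic bilayers are also useful for working out concentrations and flow settings without spending native material.

Bilayers from one isolation are technical replicates, so repeat your key comparisons across at least three independent preps.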